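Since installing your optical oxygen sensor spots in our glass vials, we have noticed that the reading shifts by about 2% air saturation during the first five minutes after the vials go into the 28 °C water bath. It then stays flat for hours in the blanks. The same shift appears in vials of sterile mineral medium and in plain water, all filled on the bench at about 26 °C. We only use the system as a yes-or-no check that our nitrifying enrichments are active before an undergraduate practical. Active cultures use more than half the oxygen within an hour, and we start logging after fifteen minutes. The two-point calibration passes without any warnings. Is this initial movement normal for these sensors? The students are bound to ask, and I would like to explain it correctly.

Yes, this is normal. The vials are warming from 26 to 28 °C, and both the spot's response and the oxygen partial pressure in a sealed vial depend on temperature. Your flat blanks show that the system is working, and the shift is over well before you start logging, so you needn't change anything.

For the students, you could say:

- The spot contains a dye whose glow is quenched by oxygen. Temperature also affects that glow, so the reading settles only once the vial reaches bath temperature.
- The same shift happens in plain water, so it isn't biological. Active nitrifiers cause a sustained and far larger fall.

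For a quick demonstration, log a vial of water filled at bath temperature beside one filled on the bench. The prewarmed one should barely move.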